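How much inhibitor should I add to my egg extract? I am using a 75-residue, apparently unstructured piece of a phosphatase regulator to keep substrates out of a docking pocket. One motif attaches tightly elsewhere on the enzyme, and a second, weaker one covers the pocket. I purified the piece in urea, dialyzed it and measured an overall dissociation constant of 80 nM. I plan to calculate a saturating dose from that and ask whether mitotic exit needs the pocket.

Make a batch that never meets denaturant before you calculate any dose. Even a fragment with no predicted domain can rely on local structure to present two motifs at once, and removing urea may not restore it. The tight motif would still give a respectable affinity while the pocket stayed largely open. You might then see normal mitotic exit and wrongly call the pocket dispensable.

1. Lyse cold with lysozyme. Run the nickel column in 50 mM phosphate, pH 8, and 300 mM NaCl, with 10, 20 and 250 mM imidazole for lysis, washing and elution. Keep urea, guanidine and heat away through storage.

2. Make two controls identically, one without the weak motif and one with a disabled anchor. Measure overall affinities without washes, which overstate differences in dissociation rate.

3. Test the pocket itself by competition fluorescence polarization. Determine a pocket-specific probe's Kd for each enzyme batch. If it is around 10 µM, use 1 µM probe and 4 µM enzyme, and titrate your fragment.

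4. From total enzyme P, probe L and fragment C, and bound probe B, calculate free enzyme R = Kd × B/(L − B) and bound fragment X = P − B − R. The competition constant is Kc = R × (C − X)/X.

5. Check that Kc approaches the overall dissociation constant and that deleting the weak motif weakens binding.

6. Base the dose on Kc. Free fragment at nine times Kc gives about 90% occupancy without competitors. Extract substrates and binding to the enzyme will raise the total needed, so titrate upward with both controls alongside.

This damage is known from only one protein pair, and your fragment may escape it. Keep the urea batch if it matches native material in competition. If it falls short, check its intact mass, because a clipped terminal motif can look the same.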